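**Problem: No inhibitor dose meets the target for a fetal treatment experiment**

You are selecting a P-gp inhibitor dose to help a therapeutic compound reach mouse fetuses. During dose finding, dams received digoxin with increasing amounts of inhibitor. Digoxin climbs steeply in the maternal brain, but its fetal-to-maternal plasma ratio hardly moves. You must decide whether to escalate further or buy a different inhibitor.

**Likely cause:** The placental pump may already be blocked. It lies at the interface of two syncytial layers, and digoxin, being slender and slow to cross lipid, seems to detour through the gap junctions that bridge them. Expect even complete blockade to lift its ratio by less than half. A brain response does not validate it for placenta.

**Remedy:** Hold off escalating, and repeat dose finding with paclitaxel, a wider and more lipophilic substrate.

1. Infuse roughly 3 µg/h under the skin for 48 hours, ending on day 17.5, and confirm stable concentrations.
2. Dialyse maternal and fetal plasma to equilibrium for every dose group, because binding differences also shift total concentrations.
3. Multiply each concentration by its unbound fraction, then divide fetal by maternal.
4. Choose the lowest tolerated dose that approaches the ratio in knockout controls, which should be several times the untreated value.

**Caution:** The detour is inferred from very few drugs. Test your therapeutic compound in knockouts too, since it might also gain little from inhibition.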